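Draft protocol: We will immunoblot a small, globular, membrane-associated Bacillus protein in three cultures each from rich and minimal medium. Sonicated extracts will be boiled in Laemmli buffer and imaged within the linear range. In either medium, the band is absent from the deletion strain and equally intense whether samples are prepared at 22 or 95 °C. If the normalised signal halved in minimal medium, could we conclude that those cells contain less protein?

Comments: Saturation would be most reviewers' first objection, but the imaging stays within the linear range.

The draft does infer native abundance from heated material, which misleads when the target is more delicate than its surroundings. Boiling can erase the band of even a small, soluble, membrane-associated protein such as ComFC, which is why first blots should compare heated and unheated aliquots. For that error to arise here, heating would have to reduce this signal. It gives the same intensity at both temperatures in both media, so a reproducible halving would support lower abundance. Proceed as drafted.

1. Sonicate the cultures on ice with protease inhibitors.
2. Heat in reducing Laemmli buffer at 95 °C for five minutes.
3. Load equal amounts on one gel.
4. Normalise to total protein, and report the ratio with its variation across cultures.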